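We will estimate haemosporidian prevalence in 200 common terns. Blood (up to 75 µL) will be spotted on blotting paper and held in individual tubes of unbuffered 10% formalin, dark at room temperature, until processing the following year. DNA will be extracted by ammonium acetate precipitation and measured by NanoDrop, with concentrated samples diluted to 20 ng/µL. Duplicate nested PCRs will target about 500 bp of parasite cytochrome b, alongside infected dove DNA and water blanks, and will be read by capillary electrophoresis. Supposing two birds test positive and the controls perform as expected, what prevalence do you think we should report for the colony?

Formalin crosslinks DNA to protein, and without buffer it becomes acidic, which depurinates the DNA and breaks its strands. After many months at room temperature, little intact 500 bp template is likely to remain. Parasite DNA is a tiny fraction of the total in nucleated bird blood, so light, chronic infections will be especially easy to miss. Nesting the PCR cannot recover a target that is broken.

The controls would not reveal this loss. Dove DNA that has not shared the storage shows only that the PCR works, and NanoDrop registers degraded DNA as readily as intact DNA.

I would therefore report no colony prevalence from these samples. Two positives, confirmed by sequencing, would establish that infection is present, but the 198 negatives would be uninterpretable, and the true figure could be far above 1%.

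Store the blood in ethanol or lysis buffer, or as dry spots, instead. If it is already in formalin, try crosslink reversal and a much shorter target, with known infected blood stored similarly to gauge sensitivity.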